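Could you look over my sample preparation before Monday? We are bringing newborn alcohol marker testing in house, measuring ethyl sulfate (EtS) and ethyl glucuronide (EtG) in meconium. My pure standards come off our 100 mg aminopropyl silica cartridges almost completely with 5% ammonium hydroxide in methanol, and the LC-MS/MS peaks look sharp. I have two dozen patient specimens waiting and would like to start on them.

You would probably report concentrations distorted by interferences, because methanolic ammonia also releases meconium components that your standards lack. Change the solvent to acetonitrile. On the loaded, methanol-washed, dried cartridge, 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile elutes EtS and leaves EtG and the impurities behind. Next, send 1 mL of 1% formic acid in methanol and 1 mL methanol to waste. Following the ammonia, this removes impurities without stripping EtG. Dry the bed, then recover EtG with 1 mL of 3% formic acid in methanol. Evaporate the eluates separately, and check every fraction using spiked meconium before Monday.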